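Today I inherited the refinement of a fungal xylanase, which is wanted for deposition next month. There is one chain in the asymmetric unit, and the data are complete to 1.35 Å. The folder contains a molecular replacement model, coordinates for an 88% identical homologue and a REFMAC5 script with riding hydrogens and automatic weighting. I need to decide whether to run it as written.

The hydrogen setting is worth a moment's thought. With data worse than 3 Å, riding hydrogens in REFMAC5 tend to add about half a point to R free, and I would leave them out and refine with homologue restraints followed by jelly-body restraints. These data reach 1.35 Å, however, so that concern does not apply. At this resolution hydrogens help with both the scattering model and the contacts, and the reflections define the structure without a homologue's support. I will run the script unchanged and rebuild as usual.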